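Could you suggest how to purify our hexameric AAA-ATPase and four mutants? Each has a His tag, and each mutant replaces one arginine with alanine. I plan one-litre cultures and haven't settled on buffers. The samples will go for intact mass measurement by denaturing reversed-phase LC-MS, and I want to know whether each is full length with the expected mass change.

People often worry that a substitution will be too small to see, but arginine to alanine removes about 85 Da, which is readily resolved.

You will be choosing common conditions for proteins that may have different needs, and that misleads when the readout depends on how well each has fared. The human P2X7 receptor, for example, can lose domains from its structural map when extracted with only enough sterol for the rodent versions. In at least one AAA-ATPase, purifying with or without ADP can change a mutant's apparent activity and binding.

However, you're weighing unfolded chains. The acid and organic solvent dismantle the hexamer and release bound nucleotide, and the chain's mass is the same whatever state it was in.

Use one ordinary buffer for all five, such as 50 mM Tris at pH 8.0 with 300 mM NaCl. Work cold with protease inhibitors, elute from nickel resin with imidazole, desalt, and compare observed with calculated masses.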